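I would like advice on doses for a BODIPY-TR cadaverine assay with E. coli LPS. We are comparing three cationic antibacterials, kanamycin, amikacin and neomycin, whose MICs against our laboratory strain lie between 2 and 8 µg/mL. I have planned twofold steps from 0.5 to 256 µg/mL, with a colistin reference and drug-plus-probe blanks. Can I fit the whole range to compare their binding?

All three drugs are aminoglycosides, which are water-loving polycations without a greasy tail. Doses above the MIC are a concern with surfactant-like monoamines, whose signal can sink, probably because they form micelles with LPS that quench the released probe. Your drugs are not surfactants, so their MICs set no such ceiling. Run the wide series as planned. Correct for the blanks, scale to colistin and fit the full curves in molar units, extending any that have not levelled off. Then compare the concentrations giving half-maximal displacement.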